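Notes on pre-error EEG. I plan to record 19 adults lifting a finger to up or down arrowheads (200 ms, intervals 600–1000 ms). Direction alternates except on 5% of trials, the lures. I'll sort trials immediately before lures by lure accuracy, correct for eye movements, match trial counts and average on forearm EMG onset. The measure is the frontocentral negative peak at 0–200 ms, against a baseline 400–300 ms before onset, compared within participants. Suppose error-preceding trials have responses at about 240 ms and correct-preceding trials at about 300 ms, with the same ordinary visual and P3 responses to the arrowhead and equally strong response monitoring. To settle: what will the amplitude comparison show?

The 60 ms difference in response time means that averaging on EMG onset puts the arrowhead at −240 ms in one average and −300 ms in the other. My measurement window therefore covers 240–440 ms after the stimulus on error-preceding trials and 300–500 ms on correct-preceding trials. The response negativity will sit on different parts of the same P3.

Is that enough to matter? A P3 flank can change by roughly a few microvolts in 60 ms, comparable to the small negativity on correct responses. The baselines also differ, falling 160–60 ms and 100–0 ms before the arrowhead, where anticipation and activity from the previous trial may still be changing. These shifts are systematic, so neither matched trial counts nor within-participant comparison removes them.

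I should therefore expect an amplitude difference even with equal monitoring. Its sign depends on P3 timing. If the P3 peaks early and is falling when the negativity occurs, error-preceding trials will sit higher and look less negative, mimicking weakened monitoring. If it is still rising, they will look more negative.

I'll match trials on response time within each participant, use a common prestimulus baseline and inspect the stimulus-locked averages. As a check, I'll compare fast and slow correct-preceding trials, or separate stimulus and response contributions by regression. Only a difference that survives this would suggest altered monitoring, and under my assumptions it should largely disappear.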